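Small colonies are the better bet when a yeast CRISPR plasmid contains two GAL1 promoters. Large ones have probably lost editing machinery through recombination between the repeats, while keeping their marker. Spared the cutting and repair, they grow well and are seldom edited.

In dividing T cells, integrated HIV reporter copies decline with time, probably because cells with active copies are outgrown. Late sampling can therefore disguise a drug's inhibition of integration. Both cases reward freedom from the thing being studied.

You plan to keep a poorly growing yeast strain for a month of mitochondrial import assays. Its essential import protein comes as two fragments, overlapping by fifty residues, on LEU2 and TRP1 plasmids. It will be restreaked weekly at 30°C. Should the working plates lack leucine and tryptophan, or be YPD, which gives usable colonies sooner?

Repeated passage of a disadvantaged strain lets even rare faster variants accumulate. Match the parts:

- Burden: cutting, viral expression and, here, a divided protein.
- Escape: probable promoter recombination, silent viral copies and, here, probable recombination through the overlap.
- Error: failed edits picked, drug effect hidden and, here, an import defect underestimated.

The match differs in one useful way. The CRISPR escapers keep their marker, whereas a rebuilt gene makes one plasmid dispensable, so double selection probably removes many of these escapers.

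Choose plates lacking leucine and tryptophan, and keep that selection in every starter and main culture. Viability alone protects only the protein's function, and full-length protein can return after one night in rich medium. Because some recombinants could keep both markers, blot each preparation against a full-length control and reject any showing that band.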